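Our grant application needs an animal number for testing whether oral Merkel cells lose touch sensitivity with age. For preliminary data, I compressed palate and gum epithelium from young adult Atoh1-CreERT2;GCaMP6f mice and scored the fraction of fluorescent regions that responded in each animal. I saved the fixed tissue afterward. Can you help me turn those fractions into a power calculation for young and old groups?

Atoh1-CreERT2 can label mainly non-Merkel cells in the adult mouse mouth, and compression activates those cells as well. Your mean and variance may therefore belong to a different population from the one in your proposal.

Stain the saved tissue for GFP and keratin 8 (K8), a Merkel marker. For each site, divide the double-positive count by the GFP-positive count, or use areas for confluent label. This mislabeling is only thinly documented, and your cross may pass. Still, reuse only cells individually confirmed as K8-positive.

If too few qualify, run a fresh pilot with VGLUT3-Cre;GCaMP6f, checking its staining at both ages. Score separate 9–12 µm cell bodies, and in gum take only those in clusters. For each mouse, divide compression responders by accepted cells that respond to 75 mM KCl. Plan for only about one in five responding.

Then estimate mice per group as n ≈ 16s²/d², where s is the between-mouse standard deviation and d is the difference worth detecting. This gives roughly 80% power at two-sided 5% significance.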